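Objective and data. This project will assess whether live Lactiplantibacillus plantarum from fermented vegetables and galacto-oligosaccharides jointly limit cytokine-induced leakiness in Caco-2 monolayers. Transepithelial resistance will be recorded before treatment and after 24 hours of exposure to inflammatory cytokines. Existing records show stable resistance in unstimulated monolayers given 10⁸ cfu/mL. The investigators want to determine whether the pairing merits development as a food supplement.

Dose selection. Inocula will center on 10⁵ cfu/mL and span 10³–10⁸ in tenfold steps, with and without oligosaccharides, because overnight synergy can vanish above 10⁷. With R defined as final/baseline resistance and every arm challenged, we will maximize R_combination − R_bacteria − R_oligosaccharides + R_cytokines. Neither unstimulated resistance nor pH will determine selection, since overdoses can appear harmless and protective cultures can approach pH 5. The starting value comes from limited evidence in another system, and this pairing may not protect. We will extend the range for an edge peak and confirm any optimum independently.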